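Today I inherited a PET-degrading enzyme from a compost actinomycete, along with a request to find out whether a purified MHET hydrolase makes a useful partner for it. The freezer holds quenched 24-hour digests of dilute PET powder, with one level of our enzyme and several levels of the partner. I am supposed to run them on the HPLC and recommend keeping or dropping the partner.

These samples alone cannot justify dropping it. Even a little free partner can hinder digestion immediately, while relief from MHET inhibition comes late. Conversion might decline with dose at 24 hours, despite purer product, yet peak at an intermediate dose around 48.

I will repeat the series, sampling every 12 hours through 48, or longer if the curves are still converging. At each time I will divide total moles of terephthalic acid, MHET and BHET by the partner-free total, then judge at our intended harvest. Reports are mixed, so this also checks whether our pair behaves that way.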